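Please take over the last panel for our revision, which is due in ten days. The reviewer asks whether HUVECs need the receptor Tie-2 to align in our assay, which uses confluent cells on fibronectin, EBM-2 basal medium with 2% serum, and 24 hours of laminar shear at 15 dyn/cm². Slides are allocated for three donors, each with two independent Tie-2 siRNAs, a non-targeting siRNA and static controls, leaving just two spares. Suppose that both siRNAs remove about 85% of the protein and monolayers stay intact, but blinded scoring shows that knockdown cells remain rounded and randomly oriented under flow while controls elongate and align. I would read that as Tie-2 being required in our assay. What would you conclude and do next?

The reviewer's question concerns necessity in this particular assay, so the issue is whether anything besides Tie-2 loss could leave the cells rounded and unaligned.

The cells first undergo transfection, which can itself stress them. The non-targeting cells receive the same treatment and still align, ruling out the procedure as a sufficient explanation. An off-target effect could accompany either siRNA, but two independent reagents are unlikely to share one that produces the same phenotype, and three donors guard against a peculiar isolate. The remaining 15% of protein would have complicated a negative result, but does not weaken this positive one.

Next comes a day of shear in lean medium. Tie-2 is known to support endothelial survival, so knockdown cells in 2% serum could detach, leaving sparse survivors that align poorly. The intact monolayers argue strongly against that, and the static slides show whether knockdown changes shape without flow. The medium has no added angiopoietin, but a missing ligand would be a reason to see no effect, and an effect is present. Fibronectin, serum and shear are shared with controls that respond normally.

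At scoring, round cells have poorly defined axes, so their measured angles can be random simply because they have not elongated. Tie-2 might therefore be needed either to sense flow or to carry out the shape change. That distinction would matter for calling it a mechanosensor, but either route makes it necessary for alignment here. Alignment might also be merely delayed, yet the assay is defined at 24 hours. Blinding makes scorer expectation an unlikely cause.

A rescue would further reduce the small off-target risk, but two spare slides cannot support a controlled comparison across donors, and the claim does not depend on one.

The proposed reading is sound and can be held with good confidence. The next step is to assemble the panel from the allocated slides, showing each donor's results, and submit it without further experiments, stating that Tie-2 is required for HUVEC elongation and alignment after 24 hours at 15 dyn/cm² under these culture conditions.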